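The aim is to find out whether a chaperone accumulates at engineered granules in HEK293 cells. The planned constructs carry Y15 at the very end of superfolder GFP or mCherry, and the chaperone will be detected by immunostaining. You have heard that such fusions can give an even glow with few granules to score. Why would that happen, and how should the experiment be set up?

**Cause.** An even glow can arise in two ways. First, a fluorescent protein ending in Y15 assembles weakly. The reason is unknown, but changing the layout fixes it. Second, the cargo's own oligomerization controls visibility, so a tagged monomer can form clusters too small to see. Superfolder GFP's weak dimerization may help it form puncta.

**Remedy.**

1. Rebuild each fusion as start, Y15, short glycine linker, protein, HA epitope, stop. If the N-terminus must remain free, protein, linker, Y15, HA works about as well. Do not substitute another tail, since HA's sequence may matter.
2. Retain all fifteen tag residues. Thirteen give puncta mainly at high expression, and shorter tags remain diffuse.
3. Prepare an untagged control and one with a central proline substitution that disrupts the tag's β-strand.
4. Collect parallel and perpendicular emission, subtracting untransfected-cell background from each. Calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects detector bias. Energy transfer within clusters lowers r, by roughly half for N-terminally tagged superfolder GFP.
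5. Compare r with the images. An even glow with lowered r means unresolved clusters. With unchanged r, it suggests failed assembly, so examine tag position, expression and protein integrity.
6. Confirm by pelleting lysates or co-precipitating two differently labeled fusions. Small clusters can remain in the supernatant.
7. Bring tagged mCherry into visible granules by co-expressing tagged tetrameric Azami-Green. Expect somewhat under half to be recruited, with wide variation. These granules barely recover after photobleaching, so do not interpret chaperone staining as entry into a liquid condensate.

Use the N-terminal constructs, supply the scaffold for mCherry, and score chaperone enrichment at the resulting granules.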